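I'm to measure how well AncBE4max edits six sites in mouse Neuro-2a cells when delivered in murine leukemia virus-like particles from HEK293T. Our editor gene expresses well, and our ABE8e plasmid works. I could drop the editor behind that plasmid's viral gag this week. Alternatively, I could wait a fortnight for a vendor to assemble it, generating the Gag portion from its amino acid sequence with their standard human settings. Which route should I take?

Both routes give the same protein, but the DNA for its first section differs. Synonymous genes can yield quite different amounts, and in a fusion, whatever restrains one section restrains everything attached. Good expression of the last section alone can't tell me about the whole.

On the quick route, then, viral gag could ration my editor. ABE8e's speed may simply hide that. I would record low numbers at six sites and be tempted to replace a perfectly serviceable deaminase.

For this editor the direction is known: native Gag sequence limits loading, and human codons give around twice the cargo. Editing gains vary by site, reaching severalfold in mouse cells at best. That is worth a fortnight, so I'll order the synthesis and build the quick version as its comparator.

The editor sequence, signals, cleavage site, tag and helper stay unchanged. Each 75 cm² flask gets 1,125 ng fusion, 3,375 ng helper, 400 ng envelope and 4,400 ng guide plasmid. I'll check editor-to-p30 capsid ratios by ELISA before interpreting matched-dose editing at any site.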